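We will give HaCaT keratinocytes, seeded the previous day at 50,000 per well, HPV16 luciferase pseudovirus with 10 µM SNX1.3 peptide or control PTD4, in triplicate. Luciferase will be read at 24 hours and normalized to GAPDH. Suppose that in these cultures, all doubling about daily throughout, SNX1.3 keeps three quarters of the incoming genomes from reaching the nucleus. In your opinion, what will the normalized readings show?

HPV16 genomes gain access to the nucleus when its envelope breaks down in mitosis, so this assay depends on cell division. A peptide that arrested or killed the cells could lower luciferase without affecting viral trafficking, and GAPDH normalization would not correct for arrest. For that to matter here, the SNX1.3 cultures would have to grow more slowly than the PTD4 cultures. Both double about daily throughout, so they have the same opportunity for nuclear entry and should yield similar amounts of GAPDH.

The reporter is expressed only from genomes that reach the nucleus. The pseudovirus does not spread, and at ordinary doses its signal is roughly proportional to the number of genomes delivered. Twenty-four hours is fairly early for expression, but that timing applies equally to both groups.

I expect normalized luciferase in the SNX1.3 wells to be about 25% of the PTD4 value, a roughly fourfold reduction that triplicates should readily resolve. That drop would be a fair reflection of the block in genome delivery.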